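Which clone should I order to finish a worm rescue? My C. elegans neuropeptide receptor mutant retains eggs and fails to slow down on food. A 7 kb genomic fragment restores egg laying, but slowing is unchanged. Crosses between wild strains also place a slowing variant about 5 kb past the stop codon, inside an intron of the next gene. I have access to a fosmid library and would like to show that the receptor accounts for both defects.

Order at least two overlapping fosmids that together extend far on both sides of the receptor.

Rescue of only one phenotype and a variant outside the gene both suggest distant regulation. A single clone covering the promoter, gene and variant may look complete, but your crosses could detect only DNA that differs between the parents. Essential elements they share may lie much farther away in either direction.

1. Check that independent receptor alleles impair slowing and fail to complement each other. Otherwise you could be chasing a background mutation.
2. Choose clones giving roughly 25–40 kb on each side, including the whole neighboring gene that contains your variant. Keep the upstream side long too. This exceeds one fosmid insert, but overlapping clones can recombine within an array.
3. Co-inject them at about 10 ng/µL each with a fluorescent marker. Make this your first injection.
4. Alongside it, inject each fosmid separately, your 7 kb fragment and the marker alone, since markers can alter behavior.
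5. Test at least three independent lines per mixture in at least three assays each. Score slowing and egg laying separately, because correct expression in one tissue does not guarantee it in another.
6. If only the combination restores slowing, trim each end to find what is required. Also test a version with the receptor disrupted, since you are adding other genes.
7. If nothing restores slowing, go wider or try an array with complex genomic carrier DNA before rejecting the receptor.

Meanwhile, do not use a reporter based on the 7 kb fragment to decide which cells control slowing.

Treat those flank lengths as a starting guess, because they come from a single locus and are not known minima. A long span might supply distant enhancers or simply prevent silencing, and trimming may show that you need only one long flank.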